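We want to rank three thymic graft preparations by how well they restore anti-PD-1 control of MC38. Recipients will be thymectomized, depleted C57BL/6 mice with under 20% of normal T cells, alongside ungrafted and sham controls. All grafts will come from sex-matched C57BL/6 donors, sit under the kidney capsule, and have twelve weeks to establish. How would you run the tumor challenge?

Most people would ask about graft rejection, but your donors match the recipients in strain and sex.

I would concentrate on the fact that you are grading repairs by performance. Such a score distinguishes them only over the range in which more capacity gives a better result. If the unrepaired system already succeeds, or the intact one already fails, good and bad repairs tie.

Your ungrafted mice retain some functional T cells, and those can be enough for anti-PD-1 to work against just-palpable MC38. An early challenge could therefore rank an excellent graft level with no graft, and you might discard all three preparations.

Work out the challenge in sham and ungrafted mice before spending grafted ones. Give anti-PD-1 or isotype from several starting sizes, making sure to cover 100–200 mm³. Such tumors respond in normal mice in several laboratories, though not universally, and the reason is unknown. If you find a size where only shams do well, use it.

Otherwise, let thigh tumors reach 100–150 mm³ and give every arm 12 Gy locally, with the body shielded, and one intraperitoneal dose of cisplatin at 4 mg/kg. Follow with anti-PD-1 or isotype at 10 mg/kg on days 2, 5 and 8. This can bring out a benefit in shams that severely lymphopenic mice miss, probably by making T-cell expansion in draining nodes limiting. Support for it is slim, so pilot it too. Bring in the grafted mice once your two control hosts clearly differ, and score each preparation by the antibody's benefit over its own isotype arm.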